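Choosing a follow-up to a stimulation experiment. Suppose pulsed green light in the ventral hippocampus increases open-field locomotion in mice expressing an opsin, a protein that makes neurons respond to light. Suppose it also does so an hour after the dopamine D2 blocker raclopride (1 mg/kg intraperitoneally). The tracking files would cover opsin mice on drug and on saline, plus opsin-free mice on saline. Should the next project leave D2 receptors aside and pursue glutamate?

That choice needs one more condition. With this dose, light and brain site, mice lacking any opsin also move more during illumination, although they do not when undrugged. You could be redirecting a project over a rise unrelated to the opsin.

1. Run both groups on raclopride and saline, three days apart, in counterbalanced order. This separates treatment from session order.
2. Match light power, timing and previous exposure, so that these cannot explain a group difference.
3. Score each session as light-on minus baseline distance per minute. Percentages exaggerate changes when a drug lowers the baseline.
4. Keep the controls' drug and saline scores apart, since pooling can conceal their rise.
5. For each treatment, calculate the opsin mean minus the control mean, with a confidence interval. This isolates the opsin's contribution, provided the effects add.
6. Compare those two differences to look for weakening, which could come from general motor suppression as well as pathway blockade.

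If the drugged interval is wide and includes zero, keep D2 receptors in the project. Base a move to glutamate on this experiment only if drugged opsin mice reliably gain more than drugged controls.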